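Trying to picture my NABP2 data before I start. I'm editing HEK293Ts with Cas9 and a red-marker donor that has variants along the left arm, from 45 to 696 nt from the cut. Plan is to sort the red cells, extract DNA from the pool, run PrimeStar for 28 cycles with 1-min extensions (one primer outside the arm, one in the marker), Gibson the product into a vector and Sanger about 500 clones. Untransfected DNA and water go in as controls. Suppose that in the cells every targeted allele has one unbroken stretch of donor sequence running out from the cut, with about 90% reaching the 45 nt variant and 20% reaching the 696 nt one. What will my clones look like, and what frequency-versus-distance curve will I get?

Suppose we got a misleading result with both controls blank. We would look back to molecules swapping sequence during PCR, which neither control can reveal.

An unfinished strand could prime on another targeted allele, joining two different tracts. For a product of roughly 1 kb, a minute is adequate for PrimeStar, although late cycles can still produce chimeras and heteroduplexes that bacteria repair in patches. But these exchanges mostly reshuffle variants among molecules. They can put gaps in individual clones while barely changing the frequency at each position.

To move the curve, we need sequence from outside that pool, namely leftover donor or untargeted alleles. Each has only one primer site, so it is copied linearly and must switch templates to compete with targets that have been doubling from the start. That should be minor unless residual donor is very abundant. We can check by amplifying untransfected DNA mixed with donor.

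We should therefore see mostly unbroken donor tracts of varying length, with the curve falling from about 90% at 45 nt to about 20% at 696 nt, or roughly 450 and 100 of 500 clones. A minority may be patchy, and we shouldn't read those as evidence of discontinuous repair in the cells.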